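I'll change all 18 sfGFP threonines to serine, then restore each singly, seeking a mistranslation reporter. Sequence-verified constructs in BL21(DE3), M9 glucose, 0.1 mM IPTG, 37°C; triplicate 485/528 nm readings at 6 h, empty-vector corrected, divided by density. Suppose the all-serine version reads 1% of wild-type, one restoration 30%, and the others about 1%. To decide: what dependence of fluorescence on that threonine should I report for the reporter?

The relevant comparison is between the restored construct and the all-serine construct, which differ at one residue and share the other 17 substitutions. Wild-type serves only as a common scale and cancels, leaving 30 divided by 1.

So many substitutions could certainly impair folding or lower protein abundance, and the recovery to only 30% suggests that they carry a cost. However, both constructs bear those substitutions, and the restored protein shows that this scaffold can be expressed and become fluorescent. The other restorations remain near 1%, so adding back just any threonine does not help. The critical threonine might act through folding, stability, maturation or the chromophore's spectrum, and its effect might be much smaller in intact sfGFP. Yet the reporter uses this same scaffold, and a molecule receiving threonine there by mistranslation is the same protein as the deliberately restored one. The rescue would mislead only if it arose from the codon's effect on expression, and a thirtyfold effect from one such codon change is unlikely.

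The less secure quantity is the denominator. Empty-vector cells may differ slightly in autofluorescence and scattering from cells making a recombinant protein, so their background need not subtract exactly. An error equal to half a percent of wild-type would move the ratio to roughly 20 or 60. Induced sfGFP is very bright, however, so 1% should be measurable, and such an error would alter the precise figure without removing the strong dependence.

The result to report is an approximately 30-fold dependence of cellular fluorescence on threonine rather than serine at that position, in the otherwise all-serine background at 485/528 nm under these growth conditions. Equivalently, serine there removes about 97% of the reporter's signal. That supports its use as a reporter site, without implying the same dependence in wild-type sfGFP or a particular mechanism.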